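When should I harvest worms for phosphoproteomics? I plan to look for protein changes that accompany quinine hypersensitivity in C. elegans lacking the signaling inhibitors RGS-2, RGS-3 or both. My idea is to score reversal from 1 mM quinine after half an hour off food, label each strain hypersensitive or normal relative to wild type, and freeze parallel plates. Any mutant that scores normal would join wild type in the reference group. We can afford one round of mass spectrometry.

**Best answer:** Map the behavior over time before freezing anything. Your plan would put the double mutant in the reference group shortly before it becomes hypersensitive.

In C. elegans, each of these single mutants avoids 10 mM quinine poorly after 10 minutes off food. At 30 minutes, each avoids that dose normally and is hypersensitive to 1 mM. The double mutant takes about 45 minutes to become equally hypersensitive and about 60 to avoid the strong dose normally. Your labels would make that delay look like mutual suppression.

1. Transfer well-fed young adults of all four strains to plates without food.
2. Assign separate animals to 1 mM quinine, 10 mM quinine and buffer at 10, 30, 45 and 60 minutes, with wild type at every point.
3. Place a drop ahead of a worm moving forward, and count a reversal within four seconds of contact as a response.
4. Collect at least 40 fresh animals per condition across three days.
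5. Plot the responding fraction against time for each dose. Choose harvest times from those curves, and label samples by both strain and wait.

Budget about eight times the behavioral work you planned.

**Follow-up:** How much can I trust that schedule to sort things out? What if my double mutant still looks normal at an hour?

**Reply:** It reveals both phases for these mutants with quinine. It won't tell you why the double lags. Excess signaling might block sensory output and take longer to subside, but genetic background could also be responsible. If yours never becomes hypersensitive, look at the single mutants. If they also fail, check the quinine, feeding and transfer times. If they behave as expected, confirm the double's genotype and try an independently built line. Book the mass spectrometer once you have reproducible curves, and harvest wild type at every wait you select.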